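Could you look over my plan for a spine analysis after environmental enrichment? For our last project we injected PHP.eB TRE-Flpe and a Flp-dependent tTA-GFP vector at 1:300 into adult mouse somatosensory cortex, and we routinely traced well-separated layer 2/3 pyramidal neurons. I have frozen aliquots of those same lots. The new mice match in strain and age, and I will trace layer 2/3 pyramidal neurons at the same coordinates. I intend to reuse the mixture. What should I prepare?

The fraction of neurons labelled by these vectors depends on how readily leaky Flpe starts tTA feedback, which varies with cell type and viral genomes per cell. A borrowed recipe therefore fails when it moves to a very different population, such as from CA1 to Purkinje cells, or when the whole mixture is diluted. You are targeting the same neurons with the same lots and concentrations, so reuse your 1:300 mixture without a new titration.

Thaw fresh aliquots and prepare them exactly as before. Keep your established injection volume, depth and expression time, and interleave enriched and control mice across surgery days so that preparation differences do not track housing.

Image native fluorescence with identical settings in both groups. Select complete, separable neurons by a rule fixed in advance, sampling slightly away from the crowded injection centre. Count spines on comparable dendritic segments while blind to housing, and treat the mouse as the experimental unit. Your normal inspection of each injection site is sufficient quality control.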